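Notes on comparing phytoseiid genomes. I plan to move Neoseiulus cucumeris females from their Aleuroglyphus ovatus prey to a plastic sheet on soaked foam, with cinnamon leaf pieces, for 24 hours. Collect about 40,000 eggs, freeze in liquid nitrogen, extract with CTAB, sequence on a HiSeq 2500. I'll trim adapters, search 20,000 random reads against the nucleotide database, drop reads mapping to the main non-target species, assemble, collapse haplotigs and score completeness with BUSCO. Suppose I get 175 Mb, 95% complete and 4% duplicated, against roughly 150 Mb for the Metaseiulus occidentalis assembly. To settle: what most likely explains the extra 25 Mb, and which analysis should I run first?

If the extra 25 Mb proved spurious despite good BUSCO scores, the likeliest culprit would be the read screen, which misses organisms absent from the database and removes only the main contaminants. However, foreign DNA would have to supply a seventh of your assembly. Collecting eggs away from prey leaves little prey or leaf tissue against 40,000 embryos, and traces of those large genomes would assemble poorly. Substantial prey sequence would also tend to raise BUSCO duplication. Bacteria assemble more readily and escape BUSCO, but you would need roughly five to ten complete genomes surviving the filter. A few megabases is plausible, while 25 is unlikely.

Retained haplotigs could also inflate the total, but 4% duplication suggests roughly 7 Mb even if every duplicate were artificial. BUSCO says little about repeats, though, and the two assemblies may have collapsed them to different degrees, so assembly size need not track genome size exactly.

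The extra sequence is most likely real mite DNA, chiefly transposable elements and other noncoding sequence, and a 17% difference between genera is unremarkable. I would first annotate repeats in both assemblies identically, using RepeatModeler and RepeatMasker with a combined library, and compare masked and unmasked megabases. Similar unmasked totals would support that explanation. Before claiming a biological expansion, check k-mer genome sizes, and use a scaffold GC-versus-coverage plot to remove any residual bacteria.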